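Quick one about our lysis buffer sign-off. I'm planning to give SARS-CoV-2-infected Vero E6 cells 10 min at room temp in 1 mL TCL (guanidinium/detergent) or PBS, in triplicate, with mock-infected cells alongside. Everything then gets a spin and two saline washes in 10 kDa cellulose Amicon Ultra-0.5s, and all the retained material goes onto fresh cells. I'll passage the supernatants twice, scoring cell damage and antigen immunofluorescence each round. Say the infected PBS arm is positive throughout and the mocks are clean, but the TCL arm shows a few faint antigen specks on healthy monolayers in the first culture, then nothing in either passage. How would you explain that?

A 10 kDa membrane removes guanidinium but retains viral proteins, including the abundant nucleocapsid. You are therefore putting concentrated antigen onto fresh cells, where it can stick or be taken up and still stain. Replication in Vero E6 should instead give bright cytoplasmic staining, spreading foci and damage that persists on passage.

Could the filters have lost surviving virus? Your positive PBS arm rules out wholesale loss, cellulose binds little protein, and you inoculate all the retentate. Partial loss affects the detection limit, but wouldn't explain a real infection starting and then disappearing. Could retained detergent suppress growth? Micelles can survive these washes, but enough to block infection would probably also harm the monolayers, and passage dilutes it further.

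The specks are most likely non-infectious antigen carried over from the lysate, then diluted away. That pattern supports inactivation to the assay's detection limit at the cell load and buffer ratio tested. For the sign-off, record the loading and spin time too, since contact with TCL continues beyond the ten minutes until it is washed out.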